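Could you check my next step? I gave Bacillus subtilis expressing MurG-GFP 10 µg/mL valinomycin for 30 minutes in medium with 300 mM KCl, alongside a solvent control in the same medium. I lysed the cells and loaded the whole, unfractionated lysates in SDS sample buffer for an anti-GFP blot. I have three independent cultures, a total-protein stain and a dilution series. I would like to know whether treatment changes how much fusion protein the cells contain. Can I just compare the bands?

Yes, ordinary densitometry will do. Valinomycin complicates MurG microscopy because it gathers the protein into large membrane foci while sparing some small ones, so local brightness can change without any change in amount. You loaded whole lysates, which pool the protein wherever it was, so that redistribution cannot alter your totals.

Use the dilution series to confirm that the bands are in the linear range. Subtract background, divide each full-length band by its lane's total protein, and calculate the treated-to-control ratio for each culture. Report those ratios and their spread.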